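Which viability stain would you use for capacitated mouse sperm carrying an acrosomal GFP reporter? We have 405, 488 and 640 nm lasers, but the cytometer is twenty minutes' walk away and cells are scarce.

I'd use a fixable far-red amine-reactive dye, such as LIVE/DEAD Fixable Far Red, and stain and fix at your own bench. It is excited at 640 nm, needs essentially no compensation against GFP, and records viability at the end of your experiment, before the walk can kill cells or trigger acrosome loss.

Reconstitute a vial in 50 µl DMSO and start at 1:1,000 for the last 15 minutes of incubation. BSA consumes the dye, so the standard method uses protein-free medium, but with scarce sperm I'd first try staining directly in capacitation medium at 1:1,000 and 1:500. If live and dead separate clearly, you have saved a spin. Add methanol-free formaldehyde to 2% for 10 to 15 minutes, dilute with PBS containing BSA, spin once at about 700 g for five minutes and resuspend in 150 µl. Use low-binding tubes and wide-bore tips, leave a little liquid over the pellet, and run the same day.

The main risk is that fixation lets soluble GFP escape from the acrosome. Check this once by comparing the GFP-positive percentage before and after fixing on your own microscope, and avoid alcohols and detergents.

If GFP retention is poor, or you need to sort or follow responses live, carry the sperm unfixed in capped tubes of HEPES-buffered medium at 37°C, counting the walk as incubation time. Add SYTOX Blue at 1 µM five minutes before reading on the 405 nm laser. It needs no wash, so it is also the better choice if you cannot afford any spin losses. PI works too, with a little compensation.

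About 100,000 sperm per tube should comfortably give 10,000 events. Use leftovers for a GFP-only control and a mixture of live and heat-killed cells. Report GFP loss within the live gate, since dead sperm lose GFP too and would otherwise count as reacted.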